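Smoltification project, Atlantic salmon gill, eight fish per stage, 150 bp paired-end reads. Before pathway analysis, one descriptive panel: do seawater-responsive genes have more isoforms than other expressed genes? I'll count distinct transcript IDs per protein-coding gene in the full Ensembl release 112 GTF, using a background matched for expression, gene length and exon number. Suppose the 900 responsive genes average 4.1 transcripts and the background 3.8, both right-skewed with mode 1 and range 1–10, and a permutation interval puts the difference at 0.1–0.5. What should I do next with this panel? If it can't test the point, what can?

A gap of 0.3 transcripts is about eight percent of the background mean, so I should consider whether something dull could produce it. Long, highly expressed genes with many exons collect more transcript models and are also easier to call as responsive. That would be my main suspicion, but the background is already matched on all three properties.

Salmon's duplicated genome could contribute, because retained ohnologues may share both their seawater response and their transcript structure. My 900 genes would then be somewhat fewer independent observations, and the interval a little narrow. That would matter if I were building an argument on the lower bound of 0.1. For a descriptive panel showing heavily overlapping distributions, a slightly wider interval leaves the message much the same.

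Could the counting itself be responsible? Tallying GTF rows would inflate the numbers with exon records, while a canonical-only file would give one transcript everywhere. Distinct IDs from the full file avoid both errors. Could the file itself limit the count, though? Two large, right-skewed sets averaging about four should trail off into scattered high values, and both of mine end at precisely ten. That looks like a possible cap on retained models. Applying one cap to both sets would not make it harmless, because whichever has more isoform-rich genes stands to lose more. The GTF can tell me how many genes reach the limit, but not how many transcripts they lack, so 0.3 risks misstating the gap.

I'll hold those means until I have inspected the tail for every gene in the annotation. If nothing exceeds ten and the ending is abrupt, the panel will show a final bin read as ten or more, with the fraction of each set that falls there. I'll leave those genes out of both means, stating that restriction, and check whether a rank comparison changes when they are included as ties. They stay in the pathway analysis, which doesn't use these counts.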